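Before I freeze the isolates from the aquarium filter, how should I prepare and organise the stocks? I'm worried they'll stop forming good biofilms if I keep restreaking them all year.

Freeze them now as glycerol stocks at −80 °C, with a master and a working set for each isolate. Repeated subculture can indeed select for poorer biofilm formers, so start each experiment from the freezer.

- Purify each isolate with only two or three rounds of single-colony streaking. Photograph the colonies, and keep any wrinkled, mucoid or smooth variants separately, since they often differ in biofilm formation.
- Grow to late exponential or early stationary phase in the medium that suited isolation. R2A broth at 25 to 28 °C works for many freshwater isolates, and marine broth for saltwater ones.
- Mix 500 µL of culture with 500 µL of sterile 40% glycerol in a screw-cap cryovial. Resuspend any pellicle or wall growth first so that you keep the sticky cells. If an isolate grows poorly in liquid, suspend fresh plate growth in broth with 20% glycerol.
- Make two master vials and three to five working vials from the same culture, and put one master in a different freezer. Open a master only to make new working stocks.
- Give each isolate a permanent ID, and use freezer-proof labels. Record the source, date, medium, temperature, passage count and box position in a spreadsheet.

After a few days, streak a working vial to check viability and purity before discarding the original plates. Run a biofilm assay on this first revival too, so that you have a baseline if you later suspect drift.

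For routine use, scrape the frozen surface with a sterile loop, keeping the vial on dry ice so that it doesn't thaw. Use the resulting plate within about a week without restreaking it. Cryobeads are a convenient alternative if several people will share the stocks.

If you only have a −20 °C freezer, treat it as a stopgap for a few months at most, and borrow −80 °C space for the masters.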